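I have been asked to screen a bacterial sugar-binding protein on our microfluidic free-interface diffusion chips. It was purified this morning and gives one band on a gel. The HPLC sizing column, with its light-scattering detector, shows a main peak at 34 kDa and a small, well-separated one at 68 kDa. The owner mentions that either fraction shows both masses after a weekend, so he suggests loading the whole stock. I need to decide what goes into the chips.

If each fraction regenerates the other, yet the column resolves them, exchange is slow. Fresh fractions will therefore enter a chip as different samples, just as they would a drop. Only one might crystallize, and it might stop doing so as it re-equilibrates, so I want them apart.

Today's trace may also understate how much dimer I can get. After a few cold days it could be the larger peak.

I'll hold half the stock at 4 °C and several mg/mL, because dilution favours monomer. The rest gets separated now, without the valley, and loaded at once. Daily, for at least three days, I'll make identical injections of the held stock and calculate dimer area over monomer plus dimer area. I'll use the UV trace, since scattering overweights the dimer.

When that fraction flattens, or sooner if aggregate grows or recovery drops, I'll separate the stock and immediately load both species against the same reagents at equal mg/mL and temperature. Leftovers get flash-frozen. The evidence for this approach is thin, so I won't assume which species will crystallize.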